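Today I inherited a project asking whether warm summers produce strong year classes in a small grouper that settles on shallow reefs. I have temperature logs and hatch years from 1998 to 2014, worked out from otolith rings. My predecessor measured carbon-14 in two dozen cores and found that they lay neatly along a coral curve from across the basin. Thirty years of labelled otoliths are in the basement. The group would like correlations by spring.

Everything here depends on pairing each cohort with the right summer. That neat overlap cannot guarantee it, because the distant coral might run above our fish. On a falling curve, a high reference reaches any given value later, so matching hatch years would be too recent. Dividing the offset by the yearly fall gives the slip, and around 5‰ could move every cohort two summers.

The basement comes first, then. I need 25 to 30 adult edges and whole age-0 otoliths from several reefs across the full period. After dating each to the middle of its growth, I can fit our own Δ14C line and see whether the coral differs in height or steepness. Geography will not give me that answer.

I will place each core at capture year minus rings, plus the spawning fraction and half the time sampled. Then I will compare summed squared residuals from our line, moving ages up to three years either way. If two shifts almost tie, I cannot confidently distinguish a same-summer effect from a one-year lag.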